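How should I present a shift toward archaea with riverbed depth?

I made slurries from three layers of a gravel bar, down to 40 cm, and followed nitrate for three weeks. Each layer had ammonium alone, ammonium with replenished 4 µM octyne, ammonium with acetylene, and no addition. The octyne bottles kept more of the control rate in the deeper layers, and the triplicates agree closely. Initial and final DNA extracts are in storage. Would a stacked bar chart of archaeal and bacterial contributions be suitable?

Best answer:

Hold the chart until you have run those extracts. Replenished octyne can leave anything from a small fraction to over half of bacterial ammonia oxidation running in sediment. If that fraction differs between layers, it creates a depth trend by itself, and triplicates will reproduce it faithfully.

First, measure bacterial and archaeal amoA by qPCR at both times in all treatments. Wherever bacterial copies rise under octyne while nitrate accumulates, inhibition was incomplete. This is the decisive check, although it assumes that their growth requires ammonia oxidation.

Second, see whether archaea grew just as well under acetylene, which would suggest growth unrelated to nitrification. High archaeal abundance does not establish a large contribution either.

Third, calculate rates from nitrate, because nitrogen released by sediment masks ammonium consumption. If you have spare material, try several octyne doses per layer.

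Fourth, where inhibition failed, fit the four treatments jointly, one layer at a time. For each group, write:

r = f × vmax × B × C/(K + C)

dB/dt = Y × r − k × B

B is cell density, roughly amoA copies for archaea and copies divided by three for bacteria. C is ammonium, vmax maximum rate per cell, K half-saturation, Y yield and k decay. The remaining activity f is one in uninhibited bottles, zero under acetylene, and estimated for each layer under octyne. Nitrate production is the sum of both rates. Include ammonium release, assimilation and nitrification-independent archaeal growth as the data require.

Fifth, make the fit Bayesian, with literature priors. Log-transform nitrate and gene counts, and weight sparse measurements more heavily. Check the fit and which parameters moved from their priors, then integrate each group's uninhibited rate. Those totals belong in your chart.

Note that the bacterial share may include comammox unless you assay them separately. Also avoid blaming any escape on sorption, since the cause remains untested.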